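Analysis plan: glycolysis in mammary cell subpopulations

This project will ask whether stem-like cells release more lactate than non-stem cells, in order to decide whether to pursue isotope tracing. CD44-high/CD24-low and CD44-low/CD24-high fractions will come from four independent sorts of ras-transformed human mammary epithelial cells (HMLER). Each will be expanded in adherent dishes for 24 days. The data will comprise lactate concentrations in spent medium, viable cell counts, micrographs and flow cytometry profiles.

The lactate comparison is meaningful only if both populations retain their identities until day 24, so the expansion medium will be settled first. Serum-free mammosphere medium will not be the default, despite its association with stemness. Attached HMLER stem-like cultures become mixed with epithelial cells within two weeks in it, and the non-stem fraction dies. Lactate values would then reflect mixing and cell death. Complete medium with serum maintains both phenotypes for about a month, which covers our schedule. Because the supporting work is limited and results differ between labs, we will verify this in our stock.

1. We will sort both fractions to above 99.5% purity and document their initial viability, morphology and CD44/CD24 profiles.
2. In a pilot, each fraction will grow attached for 14 days in complete medium and in mammosphere medium. Complete medium will consist of DMEM:F12 (1:1) with 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin, 0.5 µg/mL hydrocortisone and penicillin/streptomycin. Puromycin at 1 µg/mL will be added only if our stock is resistant.
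3. A medium will pass if, relative to the initial records, both fractions remain viable, the stem-like cells remain mesenchymal and CD24-low, and the non-stem cells remain epithelial and CD24-high. We will not attribute any difference to serum itself, since the media differ in many components.
4. Markers will be measured again on assay day, with gates set on parental cells. Increased CD24 or epithelial islands in a stem-like culture will prompt a check of the medium before any new sort.
5. Both fractions will be assayed in the same medium. We will subtract the lactate in cell-free medium, normalise to viable cell number and collection time, and report the mean within-sort difference with its confidence interval.

If no medium passes, lactate will be measured soon after sorting. If complete medium passes, all four expansions will use it, and the decision on isotope tracing will rest on those verified cultures.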